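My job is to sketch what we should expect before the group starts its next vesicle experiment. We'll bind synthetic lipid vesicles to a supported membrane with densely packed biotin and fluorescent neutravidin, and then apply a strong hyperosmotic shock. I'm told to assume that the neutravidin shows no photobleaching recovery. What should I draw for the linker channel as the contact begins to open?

A uniformly glowing patch is tempting, but linkers that don't diffuse at rest still give way to a blister, however crowded they are. They end up in the part that stays stuck. Once we have movies, I'll separate that from loss by adding up the linker light in the surviving contact, minus background, with an unshocked sample to account for bleaching. A constant sum alongside empty blisters will mean displacement. For now, I'll draw a patch with dark holes and, beside it, a flat line for total linker fluorescence.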